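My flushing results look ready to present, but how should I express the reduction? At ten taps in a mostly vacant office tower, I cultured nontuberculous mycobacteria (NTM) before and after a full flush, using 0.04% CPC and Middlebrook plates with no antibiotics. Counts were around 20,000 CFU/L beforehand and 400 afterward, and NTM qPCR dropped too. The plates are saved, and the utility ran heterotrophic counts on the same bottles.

Much of that drop could be other bacteria. CPC lets competitors through when they are plentiful, so first-draw colonies may be less than one-tenth NTM, whereas clean water often yields three-quarters or more. Falling qPCR identifies nothing on your plates. The utility's numbers are more telling, so distrust bottles with thousands of heterotrophs per mL.

Run mycobacterial MALDI-TOF on randomly chosen colonies, at least 10% per bottle. Compute CFU/L × (confirmed NTM ÷ isolates tested) separately before and after flushing, then compare. Where competitors swamped the first draw, say that the true reduction remains uncertain.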